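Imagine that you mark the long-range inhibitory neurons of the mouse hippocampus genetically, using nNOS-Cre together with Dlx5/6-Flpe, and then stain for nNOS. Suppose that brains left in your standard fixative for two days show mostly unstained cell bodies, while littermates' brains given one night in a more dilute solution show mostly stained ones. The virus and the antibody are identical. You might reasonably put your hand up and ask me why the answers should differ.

They differ because heavier fixation keeps you from detecting nNOS that is there. Two days of immersion in 4% paraformaldehyde leaves about a third of these somata positive, and less than a day in 1% gives about three quarters. The stronger solution may be responsible, or the longer soak may be, and that question remains open. Fortunately, you needn't resolve it, because cutting both works either way. So before you accuse the label, drop-fix in 1% for under 24 hours, and search the dendrites too, since some cells stain nowhere else.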